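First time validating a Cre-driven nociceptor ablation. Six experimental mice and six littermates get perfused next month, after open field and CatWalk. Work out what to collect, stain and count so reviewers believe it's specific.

I'd build the case on three findings: the targeted neurons are gone, neighbouring populations survive in normal numbers, and the spinal cord is otherwise intact.

Perfuse with PBS and then 4% PFA. Collect L3 to L5 and T6 to T9 DRGs separately from both sides, lumbar and thoracic cord, hindpaw skin, sciatic nerve, erector spinae, and soleus or EDL. Bank trigeminal, nodose and sympathetic ganglia and brain, since many nociceptor drivers recombine elsewhere. Postfix DRGs and skin for about two hours and cord overnight, then cryoprotect in 30% sucrose. Cut DRGs at 12 to 14 µm in serial sets and cord at 30 µm.

- For target loss, stain for the driver's product (or use RNAscope), CGRP and IB4, alongside NeuN. Developmental Cre expression often removes more than the adult marker predicts.
- For sparing, count parvalbumin and NF200 neurons. Some NF200 cells are nociceptors, and TH-positive C-LTMRs are expected casualties with Nav1.8-Cre. If your driver is Trpv1-Cre, also count thoracic parvalbumin neurons and innervated erector spinae spindles. It recombines embryonically in some back muscle proprioceptors, whose loss could affect posture while lumbar counts and leg spindles look normal.
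- For terminals, check CGRP and IB4 in the dorsal horn, PGP9.5 in the epidermis, and VGLUT1 in the ventral horn and muscle spindles. Score boutons on the median (back) and lateral (limb) motor columns separately.
- For collateral damage, count ChAT motor neurons and stain for Iba1 and ATF3, especially if ablation is induced in adults.

Count blind, using every fifth section through the same ganglia, ideally L4 and one thoracic level, and only profiles with a nucleus. Report estimated totals per ganglion, because losing nociceptors inflates every survivor's percentage. Add a soma size histogram, treat the mouse as your n, and show confidence intervals for the spared populations. Six per group should reveal a large ablation but could miss modest off-target loss.

Before perfusion, add Hargreaves or hot plate and von Frey testing after the CatWalk, since your current tests don't demonstrate lost nociception. Compare gait at matched speeds.

Pilot the antibodies and dissection on a spare mouse now, identifying levels from the last rib. On the day, keep tissue for regenotyping, and embed both genotypes in each block so they share staining conditions.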